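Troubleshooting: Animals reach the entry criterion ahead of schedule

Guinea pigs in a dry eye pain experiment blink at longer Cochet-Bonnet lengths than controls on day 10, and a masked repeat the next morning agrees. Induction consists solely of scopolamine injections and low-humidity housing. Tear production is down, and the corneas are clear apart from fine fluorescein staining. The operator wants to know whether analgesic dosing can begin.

Accept the readings and begin. Day 10 is misleading when 0.2% benzalkonium chloride is given along with scopolamine: those corneas pass through swelling, sometimes ulceration, and numbness, so their pain baseline belongs at about day 21. This protocol contains no benzalkonium chloride, and the eyes show reproducible hypersensitivity without that acute injury, so there is no numb phase to wait out.

Use the confirmed thresholds as the baseline and randomize as usual. Maintain the injections and dry housing during treatment, and test drug and vehicle groups on the same days.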